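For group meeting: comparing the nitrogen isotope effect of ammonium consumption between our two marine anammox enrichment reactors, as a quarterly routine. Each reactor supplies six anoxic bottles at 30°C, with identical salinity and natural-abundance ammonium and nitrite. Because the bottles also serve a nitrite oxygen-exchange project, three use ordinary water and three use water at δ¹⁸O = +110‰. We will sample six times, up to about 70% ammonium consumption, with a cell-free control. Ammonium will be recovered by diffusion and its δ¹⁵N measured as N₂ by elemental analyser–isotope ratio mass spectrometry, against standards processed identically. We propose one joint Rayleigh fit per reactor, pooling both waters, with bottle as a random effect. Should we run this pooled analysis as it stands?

If the two waters share one nitrogen isotope effect, all six bottles from a reactor should follow a common Rayleigh slope, within bottle scatter. A pooled fit could also look respectable while averaging two different slopes, so what matters is whether the label has any route to the ammonium δ¹⁵N.

It could in principle alter the biology, but +110‰ only raises ¹⁸O from about 0.20% to 0.22% of the water's oxygen. That is far too little to change enzyme kinetics or ammonium speciation appreciably, and temperature and salinity are matched. The label will enter nitrite, but exchanging oxygen there moves no nitrogen into or out of ammonium.

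The measurement is the more plausible route. If you analysed N₂O, an uncorrected ¹⁷O enrichment accompanying the label could masquerade as ¹⁵N at mass 45. However, you trap ammonium, which contains no oxygen, and measure N₂. Carbon monoxide from poor combustion could interfere, but its ¹⁸O form falls at mass 30, outside the 29/28 ratio, and any trace of labelled water would be swamped by combustion oxygen.

Diffusion can fractionate when recovery is incomplete, but your identically processed standards address that, and the cell-free control would reveal abiotic loss. Stopping near 70% consumption also avoids the depleted tail, where blanks and any regenerated ammonium matter most. None of these would depend on the water label.

Finally, repeated samples from one bottle are not independent, which your bottle effect addresses. The bottles replicate each reactor's sampled biomass, so the comparison describes these two reactors that quarter, as a routine check should.

I see no credible way for the labelled water to shift the slope measurably. Run the pooled analysis as it stands.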